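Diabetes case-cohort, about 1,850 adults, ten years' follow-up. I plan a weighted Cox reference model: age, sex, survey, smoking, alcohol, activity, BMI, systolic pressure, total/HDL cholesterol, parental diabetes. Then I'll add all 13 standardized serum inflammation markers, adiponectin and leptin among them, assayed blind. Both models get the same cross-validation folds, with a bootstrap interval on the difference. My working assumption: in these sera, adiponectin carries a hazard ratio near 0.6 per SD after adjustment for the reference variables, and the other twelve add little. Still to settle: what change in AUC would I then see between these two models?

The gain depends on how much separation your reference model already provides. With BMI, lipids, blood pressure and family history, I would expect an AUC of roughly 0.78 to 0.82. In a normal approximation, 0.80 corresponds to about 1.19 standard deviations between cases and non-cases. A hazard ratio of 0.6 is 0.51 per SD on the log scale, but some of adiponectin's spread is shared with sex, HDL and BMI, leaving perhaps 0.45 of new separation. These combine in quadrature to about 1.27, or an AUC near 0.816.

One concern is that BMI misses abdominal fat, so adiponectin could get credit for something a tape measure would supply. To erase the gain, waist would have to explain most of adiponectin's remaining association. That is unlikely, since waist is strongly correlated with BMI, and sex and the cholesterol ratio capture more of the same information. Adding waist might trim the increment a little, but your assumed hazard ratio is already adjusted for the model you will actually use, so this doesn't alter the forecast.

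The other concern is the cost of estimating twelve coefficients that contribute little. With a few hundred cases, which seems likely for this design, that should remove roughly 0.003 to 0.008 from the cross-validated AUC. It would take a much smaller case count to cancel the gain reliably.

I would expect a small, real increase of roughly 0.01 to 0.02, for example from 0.80 to about 0.81 or 0.815, with both AUCs weighted for the case-cohort sampling. It will be toward the upper end if the reference model is weaker, and toward the lower end if it is stronger. Your paired bootstrap interval could come close to zero or include it. An increment that modest is just what a strong independent predictor should produce on top of an already good model.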